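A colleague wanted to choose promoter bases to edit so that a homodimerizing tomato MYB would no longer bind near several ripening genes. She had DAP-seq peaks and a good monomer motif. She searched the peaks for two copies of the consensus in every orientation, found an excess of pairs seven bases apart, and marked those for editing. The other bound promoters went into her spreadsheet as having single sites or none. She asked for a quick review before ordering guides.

The edit list is premature. When two subunits sit about 0–1 bp apart, one can prefer quite different bases, so some of her single sites and blanks could be dimer sites. Her search could miss even the commonest arrangement, and allowing one mismatch is unlikely to recover it.

She should first learn matrices spanning whole dimer sites, with neither half forced to match the monomer. High-throughput SELEX with full-length protein and long random inserts supplies enough sequences to build each matrix from an enriched seed and its single-mismatch neighbors.

Next she should scan real and shuffled peaks at p = 0.00001 and take the ratio of hits. If an enriched matrix has an unfamiliar half, she should change that half's informative bases and rescan. Matches should drop severalfold; otherwise the ordinary half may explain the enrichment. A gel shift against a single-site probe can then confirm dimer binding.

Drastic changes are well documented in very few cases, so her list may survive. If both learned halves match the monomer, she can order. Otherwise she should rescan the promoters first.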